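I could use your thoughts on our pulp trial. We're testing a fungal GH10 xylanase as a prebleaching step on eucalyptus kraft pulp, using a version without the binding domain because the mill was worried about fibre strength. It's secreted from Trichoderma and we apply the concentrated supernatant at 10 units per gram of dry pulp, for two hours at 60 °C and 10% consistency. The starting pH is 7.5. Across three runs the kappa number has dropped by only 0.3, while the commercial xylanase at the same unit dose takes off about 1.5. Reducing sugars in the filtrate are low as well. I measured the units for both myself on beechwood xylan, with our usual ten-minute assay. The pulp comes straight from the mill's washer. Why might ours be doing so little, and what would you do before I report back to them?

Your enzyme probably isn't surviving two hours at 60 °C and pH 7.5, which is harsh for most fungal xylanases. Alkali leaching from the pulp may push the pH higher still. Before reporting back, I would do the following:

1. Measure the final pulp pH, and reassay both enzymes at that pH and 60 °C.
2. Hold both in buffer and mill filtrate under those conditions, sampling activity over two hours. Loss in both means instability, while extra loss in filtrate implicates carryover.
3. Treat well-washed pulp at pH 6 and 50 °C with 10 and 50 units per gram, alongside commercial and no-enzyme controls.

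If that works, the mill needs acidification, cooling or a tougher enzyme. Otherwise, try full-length or a GH11. Check pulp viscosity too, since Trichoderma supernatant can contain fibre-weakening cellulases.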